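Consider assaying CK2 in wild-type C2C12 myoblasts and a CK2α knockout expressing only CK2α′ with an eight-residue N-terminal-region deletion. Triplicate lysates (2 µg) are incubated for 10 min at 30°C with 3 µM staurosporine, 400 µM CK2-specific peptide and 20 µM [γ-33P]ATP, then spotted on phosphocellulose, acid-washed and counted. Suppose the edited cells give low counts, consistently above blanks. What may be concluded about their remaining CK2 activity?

Let's follow the 33P. It starts on ATP and can go to our peptide, to lysate proteins, or to free phosphate through ATPases. With only 2 µg of lysate and ten minutes, serious ATP depletion or peptide dephosphorylation is unlikely, and both lines face similar losses. The peptide's basic residues then hold it on the paper while ATP and phosphate wash away.

Could something else supply the retained counts? Labelled lysate proteins also stick, but a lysate blank without peptide accounts for them. Another kinase would have to both tolerate staurosporine and accept this acidic, CK2-selective sequence. That is much less likely than activity from the α′ we know remains. CK2 is relatively resistant to staurosporine, and loss of the signal with a selective CK2 inhibitor would confirm the assignment.

Could the peptide misrepresent the mutant? Whole proteins can depend on docking and CK2β in ways a peptide doesn't. But the N-terminal segment mainly stabilises the active conformation, so damaging it should impair catalysis broadly. To overturn our reading, the deletion would have to cripple peptide phosphorylation while sparing protein phosphorylation, in cells that have also lost all CK2α. Differences between substrates are plausible, but a reversal that large isn't.

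We can therefore conclude that the edited cells retain low but real CK2 activity, attributable to the shortened α′. They are strongly depleted rather than CK2-null. The blank-subtracted ratio to wild type estimates the remaining activity per microgram of lysate under these conditions, although individual cellular sites need not fall by that same proportion.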